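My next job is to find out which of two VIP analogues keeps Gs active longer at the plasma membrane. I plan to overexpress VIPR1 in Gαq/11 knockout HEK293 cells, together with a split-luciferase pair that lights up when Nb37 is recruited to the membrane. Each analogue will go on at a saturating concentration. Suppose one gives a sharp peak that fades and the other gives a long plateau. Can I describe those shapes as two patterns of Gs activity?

Before I interpret a sharp peak, I should ask what else could make Nb37 respond. VIPR1 couples to Gq/11 as well as Gs. When it is overexpressed in ordinary HEK293 cells and strongly stimulated, this assay picks up an additional Gq/11-dependent signal at the plasma membrane, which can be early and brief. In those cells I would run wells with the Gq/11 inhibitor YM-254890 beside DMSO controls and estimate Gs from the response that remained.

But my cells are Gαq/11 knockouts. However that additional signal is produced, it requires Gq/11 activation, and there is no Gq/11 here to activate. For VIPR1 in this background, the untreated response can be read as Gs, so an inhibitor arm would give me nothing I need.

That leaves a simple job. I'll read every 30 seconds through a 5-minute baseline and for 30 minutes after adding each analogue. I'll divide each well by its own baseline and subtract the vehicle trace. Then I'll compare the full curves and report the peak and the plateau as differences in Gs activity.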